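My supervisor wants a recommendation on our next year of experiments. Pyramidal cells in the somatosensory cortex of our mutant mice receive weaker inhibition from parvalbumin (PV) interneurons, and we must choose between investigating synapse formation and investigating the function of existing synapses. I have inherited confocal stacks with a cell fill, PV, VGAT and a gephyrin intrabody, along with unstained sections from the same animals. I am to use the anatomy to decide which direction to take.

The standard move would be to count PV boutons paired with gephyrin and choose synapse formation if the mutants have fewer. That could send us down the wrong road, because a mutation that merely reduces gephyrin would give the same picture. Even normally, about a fifth to a third of somatic inhibitory synapses may show none. With a confocal intrabody signal, some 60% of apposed boutons can appear negative, though that includes bystanders. The positive ones are also larger, so smaller terminals could masquerade as missing ones.

I need a count that does not depend on gephyrin.

1. I will stain the spare sections for PV, VGAT and the GABA-A receptor α1 subunit, and image these with the fill and intrabody.
2. Blind to genotype and gephyrin, I will reconstruct somata and collect every touching PV/VGAT bouton. I will repeat this at several size cutoffs, since a severe one preferentially loses the negative boutons.
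3. I will call a contact a synapse when α1 sits between it and that soma. Shifted-channel controls will set the allowed distance, as this confocal criterion still needs validating.
4. I will then go through each contact plane by plane and note gephyrin as detected or undetected, checking that nearby dendrites at that depth label strongly.
5. I will tabulate appositions, confirmed synapses and the gephyrin-positive fraction by cell and mouse. No single correction factor would suit every cell or both genotypes.

Fewer appositions and fewer confirmed synapses would support studying formation or maintenance. Stable counts with less gephyrin would point towards the properties of existing synapses, without proving any of them silent.

The evidence behind this concern is modest, and other labs' findings are mixed. Before we commit a year, I will have some gephyrin-negative contacts from each genotype checked by serial electron microscopy.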